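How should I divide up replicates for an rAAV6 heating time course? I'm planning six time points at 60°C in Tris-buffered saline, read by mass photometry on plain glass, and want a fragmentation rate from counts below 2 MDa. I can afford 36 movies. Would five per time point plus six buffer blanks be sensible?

Before allocating movies, ask whether the background will stay constant along your time axis. In a surface measurement, particles that bounce off can contribute spurious events. If treatment gradually changes their tendency to stay, the background acquires kinetics of its own, and replication only measures those more precisely.

For rAAV8 in PBS, intact capsids give a broad low-mass spread, probably from transient glass contacts, which fades when heating makes them stick. Your serotype and buffer need their own check. If they behave similarly, falling background would offset accumulating debris, making your rate too low or even negative.

Spend twelve movies on a pilot, because these counts may not be fragments and no number of buffer blanks captures a capsid-dependent artifact. Take three each at the first, middle and last times, one blank, and two of the last sample after nuclease, to test any genome-sized peak for free DNA. Keep negative events and see whether both low-mass spreads follow capsid unbinding/(binding + unbinding). Also send the endpoints for sedimentation velocity at 230 and 260 nm. Commit the remaining movies to a rate only if smaller species are confirmed and the counts don't track unbinding. Otherwise, follow the time course by sedimentation.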